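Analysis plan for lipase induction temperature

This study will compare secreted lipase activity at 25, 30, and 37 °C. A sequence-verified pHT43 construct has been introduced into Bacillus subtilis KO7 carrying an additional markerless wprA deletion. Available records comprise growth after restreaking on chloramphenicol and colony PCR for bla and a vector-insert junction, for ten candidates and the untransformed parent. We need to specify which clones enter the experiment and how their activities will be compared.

Admit clones that regrow on chloramphenicol and give both expected PCR products, provided the parent is negative in all three tests. These routine criteria are adequate for this host. They would fail in WB800 or WB800N, where resident pBR322-derived DNA supplies backbone templates and a site at which shuttle vectors can recombine. Our strain lacks the same eight extracellular proteases, but it comes from KO7 by markerless deletion and has no such DNA. No additional screen for integration is planned.

The first three qualifying clones will be frozen, and each will be grown under selection at all three temperatures. Induction density, IPTG concentration, and sampling times will be held constant. An empty-vector culture at each temperature will provide the background lipase activity to subtract.

The primary outcome will be corrected activity per milliliter of supernatant, with activity per unit of optical density reported alongside it. Technical replicates will be averaged, and temperatures will be compared within each clone. Qualifying clones will remain in the analysis even if their activity is low.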